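Routine manipulation can provoke living cells into behaviour that is then recorded as their nature.

When bacteria carry reporter genes into cotton seedlings, the plant responds to the delivery by activating wound genes. Stronger strains provoke more of this, so activity credited to a promoter may partly belong to the infection.

When cultured astrocytes are washed into saline for imaging, one genotype's calcium peaks rise within minutes, probably because serum lipoproteins are lost. Two genotypes that differ in serum then appear to have equal peaks.

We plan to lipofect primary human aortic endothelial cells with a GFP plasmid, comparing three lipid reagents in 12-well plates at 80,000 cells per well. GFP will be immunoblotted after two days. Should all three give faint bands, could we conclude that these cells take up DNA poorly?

All three arms impose a stimulus that cells can answer, so their agreement cannot exclude a handling artefact. The DNA corresponds to the infection or the wash, and the response is probably innate sensing that suppresses the transgene. Expression would then understate uptake, sending us after yet more reagents.

Sensing appears to limit expression alongside delivery: with Lipofectamine 3000, inhibiting TBK1 and IKKε raises protein four- to fivefold, even in complete medium. Use 200 ng DNA per well (2.5 µg per million cells), with and without 5 µM MRT67307 added at lipofection. Replenish the inhibitor after rinsing at 4 hours, wash it out at 24, and compare the bands at 48.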